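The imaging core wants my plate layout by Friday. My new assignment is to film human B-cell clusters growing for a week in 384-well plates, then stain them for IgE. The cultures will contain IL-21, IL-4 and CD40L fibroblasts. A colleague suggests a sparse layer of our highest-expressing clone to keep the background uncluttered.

That layout exposes IL-4-treated cells to high CD40L per feeder, which can leave fewer alive to film. With IL-21 present, even 1 ng/mL IL-4 can impair survival, and stronger CD40L aggravates it. Since IgE requires IL-4, I will accept a busier background and use plentiful low expressers, initially four per B cell. I will give IL-4 once at plating, titrated from 0.1 ng/mL, and replenish only IL-21. This format is untested, so a pilot will compare live counts on both clones with and without IL-4.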